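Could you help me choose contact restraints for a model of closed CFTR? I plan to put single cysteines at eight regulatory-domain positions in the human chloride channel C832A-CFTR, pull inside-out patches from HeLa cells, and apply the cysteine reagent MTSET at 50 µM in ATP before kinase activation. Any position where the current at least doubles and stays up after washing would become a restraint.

That cutoff could turn all eight positions into restraints. In inside-out HeLa patches, MTSET lastingly raises C832A-CFTR current two- to threefold with no cysteine added. Labs differ on this, so measure your own parent construct first. Give separate patches 50 µM MTSET or vehicle in 1 mM ATP, wash with ATP still present, subtract leak, and divide the final current by the starting current. Run the mutants identically. If the parent shows nothing beyond vehicle, a doubling can count. Build restraints only from positions whose change clearly differs from the parent's.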